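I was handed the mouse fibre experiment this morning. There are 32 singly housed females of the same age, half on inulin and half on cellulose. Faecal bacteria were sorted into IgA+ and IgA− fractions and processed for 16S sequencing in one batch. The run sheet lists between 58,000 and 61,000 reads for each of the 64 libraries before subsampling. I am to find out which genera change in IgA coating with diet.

Does my model need anything besides diet? The IgA index can carry a technical signal when one fraction of a sample was sequenced much more deeply than its partner, and rarefying may leave that signal behind. In that case I would include the log ratio of the original read totals as a covariate.

Here, though, every library falls between 58,000 and 61,000 reads. The worst possible pair differs by about 5%, so there is no meaningful imbalance to adjust for. Batch, age and sex are constant too. The ordinary analysis will do.

I will rarefy to 58,000, drop sparse genera, and add a pseudocount to the relative abundances to get pos and neg. For each mouse and genus, I will calculate −(log pos − log neg) / (log pos + log neg). Then I will test diet by PERMANOVA on Euclidean distances, fit index ~ diet genus by genus, and control the false discovery rate. Because these scores are far from normal, I will bootstrap over mice to confirm any hits.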